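Draw HMW adiponectin before the oral glucose test meal

When you add a hormone measurement to a metabolic challenge test, or reuse plasma left over from one, the post-challenge sample may not represent the resting state. This happens with high molecular weight (HMW) adiponectin during the equine in-feed oral glucose test. Across horses and ponies taken together, the median concentration is roughly 20–50% higher two hours after the meal is offered, while total adiponectin shows no detectable change. Using the convenient two-hour insulin sample can therefore hide a low resting HMW concentration. Comparing it with an earlier resting sample can mimic a treatment benefit.

The test meal probably causes the rise, but the mechanism is unknown. One possibility is that glucose promotes assembly of the larger multimers. Another is that something else in the procedure, such as the carrier feed or handling, shifts the reading. Either way, the two samples are not interchangeable.

Withhold hay and concentrates for three hours, then draw blood for HMW adiponectin before offering the meal. Use that sample for any HMW-to-total ratio too, and keep these conditions at every visit. If existing data mix timings, assay stored pre-meal plasma or resample at rest. Failing that, report that sampling and treatment effects cannot be separated. Do not apply a fixed correction factor, because the change varies between animals and about a third show no rise.

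To check the bias under your protocol, assay paired pre-meal and two-hour plasma on one plate. Compare the within-animal differences with the effect you hope to claim. A narrow confidence interval around zero means timing matters little for group averages, but a nonsignificant result in a few animals does not establish that.

The rise occurs with a meal of 0.75 g/kg dextrose, 200 g wheat bran (100 g for miniatures), about 500 mL water and lucerne chaff at 0.3% of bodyweight. It is smaller in heavier animals, in horses than in ponies, and in geldings than in mares, so check its size in animals like yours. Don't assume that it carries over to syrup-based tests or other sampling times.

The two-hour sample remains right for insulin and glucose responses, and reasonable for total adiponectin. Sampling ponies for HMW adiponectin after low-sugar grazing or a low-glycaemic meal is also reasonable, but check first on richer pasture. Meals very high in sugar and starch can raise it in ponies, so sample before those. When you need resting HMW adiponectin on a glucose test day, draw it before the meal and compare it only with other resting values.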